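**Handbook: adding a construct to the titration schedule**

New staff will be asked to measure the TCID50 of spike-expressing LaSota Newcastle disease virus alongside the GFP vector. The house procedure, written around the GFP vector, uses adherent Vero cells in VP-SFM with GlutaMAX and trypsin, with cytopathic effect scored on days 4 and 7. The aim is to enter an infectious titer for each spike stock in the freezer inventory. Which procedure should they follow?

Most people would reach for the house procedure, and here that is correct. A reporter-based procedure misleads when it uses HEK293 in DMEM, where the spike vector reads low and GFP does not. Ours already uses Vero in VP-SFM, the more sensitive setup for this construct.

1. Plate serial dilutions and uninfected controls as usual, because this setup suits both vectors.
2. Score on days 4 and 7, because the spike vector produces clear aggregates and monolayer disruption on Vero.
3. Calculate by Spearman–Kärber and enter that titer in the inventory.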